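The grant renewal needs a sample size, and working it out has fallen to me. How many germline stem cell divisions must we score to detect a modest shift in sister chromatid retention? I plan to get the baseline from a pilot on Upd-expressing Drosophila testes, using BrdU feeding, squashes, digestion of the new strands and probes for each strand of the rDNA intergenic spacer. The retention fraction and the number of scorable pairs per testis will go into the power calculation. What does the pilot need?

Both inputs assume that a spot marks a parental strand uncovered by loss of its BrdU-containing partner. Our usual 45% acetic acid/2.2% formaldehyde undermines that, because in these testes it gives CO-FISH signal without any BrdU incorporated. The basis is practical experience, with no measured comparison behind it, so I have no error rate to subtract either. Scoring more cells would not repair the baseline. I need to change the fixative.

My bench plan follows, with 1 mM EDTA in the reagents except just before and during digestion, which needs magnesium.

1. I feed BrdU for 16–18 hours and keep some siblings on BrdU-free food.
2. I swell the testes in 0.5% sodium citrate for 5–10 minutes.
3. I fix in **13% acetic acid/4% formaldehyde for 4–5 minutes**. It isn't a proven optimum, but it gives scorable sister-specific signals.
4. I squash, freeze in liquid nitrogen, lift the coverslip, dehydrate, dry and rehydrate.
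5. I apply RNase A at 37°C for 15 minutes, postfix in 4% formaldehyde, dehydrate and dry.
6. I stain with 0.5 μg/ml Hoechst 33258 for 15 minutes and deliver 5400 J/m² at 365 nm to nick the substituted strands.
7. I digest with 3 U/μl exonuclease III at 37°C for 15 minutes.
8. I wash, incubate in 50% formamide/2x SSC for 10 minutes and dehydrate.
9. I denature the probes (1.5–3 μM) at 72°C for 5 minutes, chill them, hybridize at 37°C for 16 hours, wash and mount.

The unlabeled siblings go through every step beside the labeled flies, and I expect their slides to be blank. I will make up the 13% fixative on dissection day and take both inputs for the power calculation from the labeled testes fixed in it.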